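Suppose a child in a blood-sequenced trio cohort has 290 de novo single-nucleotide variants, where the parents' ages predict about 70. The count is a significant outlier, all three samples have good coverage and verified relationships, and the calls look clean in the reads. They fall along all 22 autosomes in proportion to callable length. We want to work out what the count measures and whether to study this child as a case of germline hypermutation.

A site is called de novo when the child has an allele that neither parental sample shows. For calls with sound read support, we can therefore write:

Observed count = new mutations + inherited variants missed in a parent.

The second term becomes large when most of a parent's blood cells have lost the transmitted allele across a region, through either deletion or copy-neutral loss of heterozygosity. Variants on the lost segment still reach the child through the germline, but the parent's blood appears to lack them.

Both events hide alleles only within the affected segment. It follows that any excess they produce must pile up there, leaving the rest of the genome at its usual rate.

Here the excess is 290 − 70 = 220 calls, distributed along every autosome in proportion to length. Regional allele loss cannot produce that distribution, and the reads are sound, so the ordinary reading applies. The child has 290/70, or about four times, the expected number of new mutations. Keep the trio as a hypermutation case and proceed to phasing, allele fractions and mutational signatures.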